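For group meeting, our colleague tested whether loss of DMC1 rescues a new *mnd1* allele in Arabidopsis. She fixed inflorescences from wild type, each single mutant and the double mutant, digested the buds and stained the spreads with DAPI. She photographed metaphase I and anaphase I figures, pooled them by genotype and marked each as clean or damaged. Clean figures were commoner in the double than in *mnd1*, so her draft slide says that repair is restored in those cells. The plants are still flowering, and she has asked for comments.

The genotypes are right, but the scoring stops too early to support the slide. Through both stages she photographed, sisters remain attached, at least at their centromeres. That attachment probably keeps broken pieces aboard a chromosome that looks clean. The damage may emerge only in the second division, which Arabidopsis meiocytes complete even when badly broken.

Her priority is to spread more buds and collect about 50 or more cells at anaphase II to early telophase II for each genotype, drawn from several plants. These cells decide the question. Metaphase II needs its own column because the sisters have yet to separate.

She should replace the clean-or-damaged mark with fragment counts, bridge counts and a severity grade. Two genotypes can both have damage in every cell while differing greatly in its amount. Her existing photographs should be rescored as two separate stages, noting univalents, tangles, bridges and fragments. An uneven split of whole chromosomes is normal for *dmc1* and is not a break.

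She should also undo the pooling. Within each plant and stage, the fragmented fraction is the number of cells with fragments over the number examined. With plants as replicates, she can compare the double against each single. If that fraction climbs between divisions more than it does in *dmc1*, hidden damage is likely.

Once siliques fill, she should count their seeds. Complete rescue predicts a small yield close to that of *dmc1*, whereas a yield like that of *mnd1* argues against it.

The slide can stand only if breaks are shown to form and late fragmentation remains about as low as in *dmc1*. If almost all late cells are fragmented, it should read "milder phenotype, repair still defective", which allows that some breaks were repaired. Removing RAD51 or XRCC3 as well would test whether the improvement requires recombination.

Masking by cohesion is an inference from limited evidence, and late breakage of unresolved chromatid links may contribute, so she must measure the difference between divisions for this allele herself.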